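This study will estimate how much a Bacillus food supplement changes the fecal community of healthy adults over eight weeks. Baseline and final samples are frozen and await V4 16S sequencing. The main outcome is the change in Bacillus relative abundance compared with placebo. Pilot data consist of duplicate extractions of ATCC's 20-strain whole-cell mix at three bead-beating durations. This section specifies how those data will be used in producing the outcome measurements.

We will add a second supplier's whole-cell mock containing Bacillus before fixing the lysis duration. ATCC's mix can return around 30% Bacillus where about 6% is expected, even under otherwise sound extraction. Adjusting lysis until that number falls could select a protocol that misses the very organism we are measuring.

Both mocks will undergo each duration in duplicate, alongside blanks and split stool from three donors. Matching DNA standards will check the steps after extraction. We will multiply cell fractions by 16S copy numbers, normalize the products, and calculate genus-level ratios and Bray-Curtis dissimilarities against them.

A mock severely skewed in the same way at every duration will be reported but excluded from selection, provided that the other is recovered within roughly threefold. Failure of both will prompt a review of shared steps. Protocol differences within donors must be much smaller than differences between donors.

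Because the excess is unexplained and sparsely documented, we will check Bacillus by qPCR. We will then process all samples with the selected protocol and compare changes between arms.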